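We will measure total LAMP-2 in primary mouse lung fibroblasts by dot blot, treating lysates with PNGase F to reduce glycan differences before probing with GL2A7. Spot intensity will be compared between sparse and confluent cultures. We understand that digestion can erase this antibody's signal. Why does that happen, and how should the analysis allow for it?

The cause is unsettled. Digestion may alter the epitope, or the stripped protein may degrade, aggregate or escape the membrane. The loss is known from mouse fibroblast westerns and differs between labs, so we will check our material. Matched mock and digested aliquots will be spotted and also run on a western, with a LAMP-1 shift confirming enzyme activity. If only digested LAMP-2 disappears, we will try an antibody validated on deglycosylated LAMP-2. We will calculate abundance only with an antibody whose signal survives this check.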